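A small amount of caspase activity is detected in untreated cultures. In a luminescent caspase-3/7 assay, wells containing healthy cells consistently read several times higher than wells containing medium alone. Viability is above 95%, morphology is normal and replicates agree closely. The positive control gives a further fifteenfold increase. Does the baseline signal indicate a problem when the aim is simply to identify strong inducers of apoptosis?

No, that baseline is normal. Healthy cultures always contain a few apoptotic cells, and the assay is sensitive enough to detect them. With close replicates and a fifteenfold window, it is well suited to finding strong inducers.

Subtract the medium blank and express results relative to vehicle-treated cells, with vehicle and positive controls on every plate. Keep cell number, DMSO concentration and the delay before reading constant, typically 30 to 60 minutes after adding reagent. Threefold over vehicle is a reasonable starting cutoff for hits.

Caspase activity is transient, so a fast killer can look negative if measured late. Running separate plates at about 6 and 24 hours will catch most inducers, which can then be confirmed with a dose response.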